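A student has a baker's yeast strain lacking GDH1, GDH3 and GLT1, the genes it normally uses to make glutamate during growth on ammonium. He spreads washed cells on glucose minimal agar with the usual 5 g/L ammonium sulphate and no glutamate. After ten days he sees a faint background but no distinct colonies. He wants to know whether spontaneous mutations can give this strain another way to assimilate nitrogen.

**Do these plates show that the necessary mutations are too rare to find?**

No. The recipe suits the native enzymes. A catabolic enzyme recruited to run in reverse may need several times more ammonium, so useful mutants could be present without forming colonies. Spreading more cells would leave that shortage untouched.

**What should he do next?**

He should increase the ammonium sulphate in a series, such as 5, 10, 20 and 30 g/L, stopping at the highest level the wild type tolerates. He should plate about 10⁷ washed cells on each, wait at least as long as before, and pick both early and late colonies. A standard plate osmotically matched with sorbitol tests whether any benefit comes merely from added solute.

**What may he conclude if the whole series fails?**

He may say only that he recovered no suppressors at those concentrations. The approach rests on one bacterial bypass, so the series is his test of it in yeast. More ammonium cannot help if it is toxic, another step limits growth, or no enzyme can do the job.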